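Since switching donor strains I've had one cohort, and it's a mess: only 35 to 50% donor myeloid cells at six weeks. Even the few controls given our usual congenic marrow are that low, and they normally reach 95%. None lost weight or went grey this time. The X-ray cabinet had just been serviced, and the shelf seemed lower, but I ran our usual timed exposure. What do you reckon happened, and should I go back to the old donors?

The mice were almost certainly underirradiated, so I wouldn't change donors. Your usual congenic marrow did just as badly, which points to something the whole cohort shared, and the lack of weight loss or greying fits a low dose. Enough host stem cells probably survived to compete with the graft.

The shelf is the likeliest culprit. Dose rate falls roughly with the square of distance from the source, so moving from 40 to 50 cm would turn 10 Gy into about 6.4 Gy in the same time. The service could also have changed the filter, voltage or current, so check those against your old records and ask for the engineer's report.

Before the next cohort, have the dose rate measured with a calibrated ion chamber at mouse height, in your usual holder, at both the center and edges. Restore the shelf or recalculate the time from that reading, because lengthening the exposure by guesswork could overdose them. Mark the shelf position and tell the other users, too. If the dose proves correct, look at marrow viability, cell counts and injections, although poor grafts after a full dose should have produced sick mice.

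Once it's calibrated, transplant about five mice per donor strain with 5 million cells each, and check blood at four to six weeks. The congenic controls should be back near 95% donor myeloid cells. If only the new strain stays low, consider rejection and check its MHC match. A mismatched graft may need 10 million or more cells, or depletion of host T or NK cells.

I'd leave the current cohort out of any experiment that needs full replacement. Myeloid cells turn over quickly, so the six-week figure is unlikely to climb to 95%, and irradiating again would make these mice hard to compare with any others. They are still worth a bleed at ten to twelve weeks, since loss of the new graft alongside a stable congenic one would give you early warning of rejection.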